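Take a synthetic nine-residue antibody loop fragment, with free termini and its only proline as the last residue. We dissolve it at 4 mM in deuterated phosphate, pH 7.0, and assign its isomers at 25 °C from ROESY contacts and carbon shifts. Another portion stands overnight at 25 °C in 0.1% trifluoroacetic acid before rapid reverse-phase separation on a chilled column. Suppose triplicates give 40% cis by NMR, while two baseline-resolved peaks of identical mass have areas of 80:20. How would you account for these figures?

Let's start with what each measurement samples. Two peaks of identical mass fit the cis and trans forms of the bond preceding proline. That bond exchanges over roughly minutes at 25 °C, so overnight standing gives us the equilibrium in acid, and the chilled column approximately preserves it.

Now we draw the last residue. The proline carries the free terminal carboxyl, with a pKa of roughly 3, right beside the isomerising bond. At pH 7 it is charged, and repulsion from the preceding carbonyl oxygen disfavours trans, while attraction to positive groups may help cis. In 0.1% trifluoroacetic acid, near pH 2, it is mostly protonated and trans gains. Going from 40% to 20% cis changes the equilibrium constant from 0.67 to 0.25, or about 2.4 kJ/mol, which is quite plausible for this protonation.

Could the separation distort the ratio instead? Substantial exchange on the column would leave a bridge between the peaks, and we have baseline resolution. Unequal absorbance would need to be about 2.7-fold, far too much for two conformers of one short peptide.

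So we most likely have two correct figures for different protonation states: about 40% cis at pH 7 and 20% in acid, with trans presumably the larger peak. We can confirm this by repeating the NMR at pH 2, expecting about 20% cis, and by warming and reinjecting each collected peak, which should regenerate both. For the free peptide at neutral pH, we should quote 40%.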